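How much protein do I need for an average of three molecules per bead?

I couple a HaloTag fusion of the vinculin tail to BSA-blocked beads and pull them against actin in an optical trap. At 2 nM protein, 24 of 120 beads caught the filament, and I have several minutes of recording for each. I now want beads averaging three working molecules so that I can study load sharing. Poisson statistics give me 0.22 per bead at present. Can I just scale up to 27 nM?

First recount your beads, calling one active only if it gave at least two separate loaded events. Covalent chemistry can still leave some protein merely adsorbed to the BSA. That is the likely reason some beads catch once and never again: the pull removes the molecule. Such molecules would be of little use for sharing load.

Keep all 120 beads in the denominator, list the single catches separately, and compute λ = −ln(1 − f) from the repeating fraction f. If only 12 repeated, λ would be 0.105, and your estimate would become 2 nM × 3/0.105, or about 57 nM. At 27 nM you would get roughly half the occupancy you wanted.

Make sure the recordings allowed a second catch. At two events per minute, three minutes of filament contact misses under 2% of real molecules.

How often one-off binding occurs is not established, so make beads without the HaloTag ligand, then block, incubate with your fusion and wash as usual. If they pass, wash harder or raise the cutoff. Check an intermediate concentration too, since coupling may not scale linearly.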